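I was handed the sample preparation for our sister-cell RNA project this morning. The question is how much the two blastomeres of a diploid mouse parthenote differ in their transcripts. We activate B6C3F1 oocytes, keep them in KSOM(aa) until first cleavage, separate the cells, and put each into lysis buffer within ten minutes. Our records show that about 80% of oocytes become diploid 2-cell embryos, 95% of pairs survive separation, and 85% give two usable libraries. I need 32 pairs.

Ordinarily I would keep the house medium and divide my target by the recorded success rates. That can go badly wrong when split parthenotes must grow into blastocysts, because they may fail in KSOM(aa) despite surviving separation and despite healthy intact controls. For that job I would start with SAGE 1-Step and compare media on the halves before committing to numbers.

Here, though, the cells are lysed within ten minutes. All their development takes place as intact parthenotes, which KSOM(aa) supports. Immediate survival is exactly the outcome I need, and our records measure it directly. A blastocyst pilot would tell me nothing useful for this project.

So I will use the ordinary calculation. It gives 32/(0.80 × 0.95 × 0.85), or about 50 oocytes, and I will collect 60 for a margin. I will separate the cells at a consistent time after cleavage, discard any pair with a damaged member, and label sisters together. Both libraries from each pair will go through the same preparation batch. The medium stays as it is.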